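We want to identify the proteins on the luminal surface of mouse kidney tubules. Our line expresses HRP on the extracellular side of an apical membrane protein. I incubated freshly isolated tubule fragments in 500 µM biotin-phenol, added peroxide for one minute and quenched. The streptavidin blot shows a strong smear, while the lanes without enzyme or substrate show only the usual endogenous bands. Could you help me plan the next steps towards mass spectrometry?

Your smear arises wherever HRP-generated radicals meet reactive residues. Surplus radicals probably exhaust nearby targets and travel onward, so basement membrane micrometres away may carry most of the biotin. That labelling also needs enzyme and substrate, so your controls cannot exclude it.

Before mass spectrometry, co-stain bait and biotin through the whole tubule wall. Try 500, 50, 40, 20 and 10 µM substrate, or quench at 15 seconds. Choose a condition where detectable biotin coincides with the bait. These starting values come from fly tissue, so trust your images, and retitrate for each new compartment or preparation.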